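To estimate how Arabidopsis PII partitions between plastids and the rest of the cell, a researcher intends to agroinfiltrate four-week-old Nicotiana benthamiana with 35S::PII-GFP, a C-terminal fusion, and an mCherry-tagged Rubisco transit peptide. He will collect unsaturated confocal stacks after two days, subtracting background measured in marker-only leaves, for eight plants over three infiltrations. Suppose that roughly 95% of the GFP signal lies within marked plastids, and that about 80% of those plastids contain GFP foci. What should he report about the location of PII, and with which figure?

PII-GFP is made in the cytosol with its N-terminal transit peptide free, imported into plastids and processed, leaving GFP attached to the mature protein. Molecules that miss import either fluoresce outside the marker or are degraded. Saturated import or GFP cleaved off in the cytosol would raise the outside signal, so neither explains a high plastid share. Faint cytosolic fluorescence could be lost in background subtraction, and GFP is dim in acidic compartments, but overturning the result would require a large hidden pool. That is unlikely for a protein with a plastid transit peptide and a stromal partner, N-acetylglutamate kinase.

Once inside, the protein can remain dispersed or gather into foci. Strong expression in a foreign host could promote clumping, so the foci may not reflect native behaviour. However, import requires an unfolded precursor, and aggregation in the cytosol would hinder entry. Clustering after import merely redistributes signal within the compartment being counted. Because the stacks are unsaturated, bright foci are not clipped, and marker-only leaves account for chlorophyll background and bleed-through.

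He should report that PII is predominantly plastid-localised, with roughly 95% of the PII-GFP fluorescence inside marked plastids under transient expression in N. benthamiana, together with the variation between plants. The remaining 5% does not establish a real pool elsewhere. The 80% figure counts plastids containing foci and does not measure partitioning, so it belongs in a separate observation that would need native-level expression before being given biological meaning.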